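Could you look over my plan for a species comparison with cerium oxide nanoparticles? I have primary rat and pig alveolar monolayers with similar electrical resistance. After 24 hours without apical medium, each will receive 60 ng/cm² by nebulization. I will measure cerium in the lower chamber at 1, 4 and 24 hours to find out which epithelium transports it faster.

Your two cultures may carry very different amounts of surface liquid, so the same deposit could start at different concentrations and distances from the cells. Deeper liquid could make one species seem slower.

Set aside about ten untouched inserts per species. At dosing time, collect their liquid without rinsing and calculate depth (µm) = 10 × volume (µL) / area (cm²). Primary alveolar films may fall below the pipetting limit of about 10 µm, so arrange confocal imaging or report an upper bound. Add the depth delivered by the nebulizer. At your dose, starting concentration in µg/mL is 600 divided by that total.

Confirm in a pilot that cerium is quantifiable and the fraction crossing is dose-independent in both species. After exposure, wash the undersides and change plates immediately. At each harvest, keep two apical rinses apart from cells and basal medium, and compare the sum with empty-well deposition.

Prolonged apical retention followed by catch-up in the deeper culture points toward the liquid. This explanation is unproven, so repeat with matched depths and recheck resistance before claiming a species difference.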